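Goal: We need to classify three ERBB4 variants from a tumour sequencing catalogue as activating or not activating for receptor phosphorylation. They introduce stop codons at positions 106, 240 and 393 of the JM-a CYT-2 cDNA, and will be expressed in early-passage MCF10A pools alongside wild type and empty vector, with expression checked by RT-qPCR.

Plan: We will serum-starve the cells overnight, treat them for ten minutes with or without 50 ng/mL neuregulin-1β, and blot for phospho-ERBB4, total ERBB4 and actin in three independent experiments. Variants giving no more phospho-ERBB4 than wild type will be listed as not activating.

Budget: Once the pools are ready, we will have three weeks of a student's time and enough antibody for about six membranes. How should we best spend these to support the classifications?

All three stop codons fall in the extracellular region of ERBB4, which runs to about residue 650. The membrane-spanning segment, the kinase and the tail tyrosines that our phospho-antibody recognises all come later. At most, then, our constructs should make fragments of the ectodomain, with nothing to catalyse phosphorylation and none of the sites we plan to measure. Starving, stimulating and blotting makes sense for missense variants, but here the sequence has already settled the comparison.

We can ask whether anything might restore a signal. Readthrough would give a trace of nearly normal receptor, which is very unlikely to exceed overexpressed wild type. Restarting translation downstream could make a piece containing the kinase, but we would expect it to be scarce and to lack a signal peptide. Exon skipping might bypass a stop in a tumour, but our cDNAs cannot test that. A secreted fragment, particularly the longest, might conceivably interfere with neuregulin binding, but that should lower signalling, and MCF10A cells have little ERBB4 of their own for it to act on.

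Our controls would not make the result more informative. RT-qPCR could show healthy expression, because the transcript can be abundant without encoding a whole receptor. A total ERBB4 antibody against the tail would miss all three fragments. We would therefore expect the variant lanes to resemble empty vector, with or without neuregulin, and three repeats would use our membranes to confirm that a missing tail is not phosphorylated.

We should list all three as not activating for receptor phosphorylation, stating that this is inferred from truncation before the transmembrane and kinase domains. We can be very confident of that narrow claim. Our one precaution should be an hour spent confirming that the catalogue entries really are nonsense changes at these positions in our isoform. We can then stop making the pools and keep the student's three weeks and the antibody for variants that retain the kinase.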